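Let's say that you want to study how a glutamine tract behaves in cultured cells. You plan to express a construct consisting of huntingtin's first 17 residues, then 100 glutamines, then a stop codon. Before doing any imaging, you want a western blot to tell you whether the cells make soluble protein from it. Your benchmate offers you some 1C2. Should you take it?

You should. Now, some of you will hesitate, because this is a short huntingtin protein with a long repeat. You'll remember that when we blot brain from truncated 140Q knock-in mice, the exon 1-sized fragment goes unseen with 1C2 and shows up with mEM48. Not every lab finds the same thing, which is why you check with controls when you work on that fragment.

But look at where our construct stops. It ends with the glutamines. Where does mEM48 bind? It binds just past the proline-rich region, and we have included neither that region nor anything after it. Whatever explains its advantage in those mice, it cannot detect a protein that lacks its epitope. The expanded tract that 1C2 recognizes, on the other hand, makes up most of our protein.

So this is an ordinary expression test. Harvest early, before much protein has aggregated. Run the lysate next to an empty-vector sample and a known expanded polyglutamine protein, and look for a band that depends on your construct. Thank your benchmate, and probe with 1C2.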